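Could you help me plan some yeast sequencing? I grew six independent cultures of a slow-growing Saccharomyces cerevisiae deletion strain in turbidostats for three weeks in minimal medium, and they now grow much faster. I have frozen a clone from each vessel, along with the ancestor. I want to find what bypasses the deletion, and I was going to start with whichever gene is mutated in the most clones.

First run independent wild-type cultures through the same three weeks. Turbidostats reward faster growth in healthy cells too, so even a gene hit in all six clones could reflect adaptation to the vessel or medium.

Sequence evolved clones and ancestors from both backgrounds, and subtract each ancestor's variants. Treat genes mutated in both as probable culture adaptations. Group what remains in your mutant clones by pathway, because true suppressors may each affect a different component. A few controls can miss an adaptation, so confirm your candidates by rebuilding them in the original deletion strain.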